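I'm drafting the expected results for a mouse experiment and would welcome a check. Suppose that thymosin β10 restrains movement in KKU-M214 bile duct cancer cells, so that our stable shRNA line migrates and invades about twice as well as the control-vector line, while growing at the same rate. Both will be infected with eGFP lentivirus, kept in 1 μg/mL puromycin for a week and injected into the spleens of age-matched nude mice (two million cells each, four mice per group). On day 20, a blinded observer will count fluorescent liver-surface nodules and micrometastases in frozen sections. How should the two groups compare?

The cells you inject will carry eGFP, whereas the twofold difference in movement belongs to the unlabelled lines, so it is worth asking whether labelling could change it. To do so, the reporter would have to undo the knockdown or affect one line much more than the other. That is unlikely. Free eGFP has no established role in the actin monomer binding through which thymosin β10 acts, both lines receive the same virus, and integration effects average out across a pool of transduced cells. Any small burden of expression should be shared, so I would expect the difference to carry over.

The knockdown group should therefore have more fluorescent nodules on the liver surface and more micrometastases in the sections at day 20. Cells injected into the spleen reach the liver through the portal vein, where the more invasive line should be better at leaving the vessels and establishing itself in the tissue. Because the lines grow at the same rate, an excess of foci would point to more successful seeding and invasion, with no need for individual deposits to grow faster.

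I would predict the direction without promising a twofold increase, since survival in the liver also contributes to the count, and with four mice per group the ranges may overlap. Your draft could read: "Mice receiving thymosin β10 knockdown cells are expected to develop more liver-surface nodules and micrometastases than mice receiving control-vector cells."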